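An NMR spectroscopist would naturally assume that standard proton exchange rates identify the best pH for observing a labelled hyaluronan sugar. They suggest about 8, yet the optimum lies above 9, probably because two protons in the linker trade places with water's at unusual rates.

A membrane modeller might equally trust a simulation box that worked for a simplified model. In an all-atom model, however, the membrane's two layers ripple together only at longer wavelengths, so that box can be too small to measure stiffness. Both workers have treated one class's numbers as universal.

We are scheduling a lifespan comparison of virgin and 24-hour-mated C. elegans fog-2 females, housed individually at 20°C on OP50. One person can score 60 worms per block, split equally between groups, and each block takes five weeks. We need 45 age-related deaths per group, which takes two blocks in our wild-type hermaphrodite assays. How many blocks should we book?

The timetable contains a rate measured on a different sort of animal.

- Hermaphrodites correspond to the standard protons and the simplified membrane.
- Spermless females correspond to the labelled sugar and the all-atom membrane.
- Retention above 90% is the inherited quantity, like the exchange rates and the wavelength.

Two blocks could therefore close with only about 25 deaths per group, too few to resolve the intended difference. Unlike enlarging a box, though, enlarging a cohort is only a partial cure, because each group loses a differently selected half.

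More than half of virgins can be lost to vulval rupture, against about 1% to desiccation. Mated females seldom rupture, but half can suffer internal hatching. Assume 40–45% retention and book four blocks, giving 120 per group, with extra matings to cover failures. Not every laboratory sees such losses, so follow the first block to its last death and revise the booking. Tabulate exclusions by cause, and repeat the analysis with rupture and hatching counted as deaths.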